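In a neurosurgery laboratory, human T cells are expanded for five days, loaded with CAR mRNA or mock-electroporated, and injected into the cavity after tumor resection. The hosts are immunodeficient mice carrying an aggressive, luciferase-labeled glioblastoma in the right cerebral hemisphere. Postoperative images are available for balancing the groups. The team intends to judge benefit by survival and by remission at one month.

Question 1. Where can late outcomes conceal CAR activity?

They can do so after near-total resection of subcutaneous xenografts, where local, unexpanded mock cells may clear most tumors themselves.

Question 2. Should this team expect that?

No. Their tumor is aggressive and intracranial, a setting in which expanded mock cells are not expected to produce remissions. There is ample room to show benefit.

Question 3. How should they proceed?

They should keep their plan, randomize by postoperative signal, and compare CAR with same-donor mock cells, using a log-rank test for survival and Fisher's exact test for remission.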